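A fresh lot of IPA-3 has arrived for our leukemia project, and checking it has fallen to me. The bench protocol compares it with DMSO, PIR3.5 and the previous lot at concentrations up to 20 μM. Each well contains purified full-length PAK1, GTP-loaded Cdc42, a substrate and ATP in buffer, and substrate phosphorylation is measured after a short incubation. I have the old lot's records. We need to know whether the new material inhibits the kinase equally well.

A rushed comparison of these compounds can mistake the isomer's own toxicity for IPA-3's background, but that happens in living cultures. PIR3.5 can kill a line such as HL-60 much more effectively than IPA-3 does, and cells of different types or densities can accumulate different amounts of inhibitor from the same dose.

My wells contain purified protein in buffer. Nothing in them can die or take up the drug, so a viability titration and a cellular fluorescence measurement would add nothing. I can use PIR3.5 as the ordinary negative control and follow the protocol.

1. I will prepare matching dilution series of both IPA-3 lots and PIR3.5, keeping the final DMSO concentration constant.

2. I will include vehicle wells to define full activity and wells without enzyme to define the blank. As usual with IPA-3, I will avoid reducing agents such as DTT, which undermine its inhibition.

3. I will preincubate PAK1 with each compound before adding Cdc42, because IPA-3 blocks activation and works poorly on kinase that is already active.

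4. I will add substrate and ATP, then stop the reactions while product formation is still linear.

5. I will calculate percent activity as 100 × (sample − blank) / (vehicle − blank).

6. I will repeat the run with fresh dilutions, fit the curves, and compare the half-maximal inhibitory concentrations of the two lots. PIR3.5 should leave activity close to vehicle.

If the lots agree within the assay's normal variation and the controls behave, I will release the new one for use. My entry will say that it inhibits PAK1 activation in vitro as well as the previous lot did, which is all this job asks.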